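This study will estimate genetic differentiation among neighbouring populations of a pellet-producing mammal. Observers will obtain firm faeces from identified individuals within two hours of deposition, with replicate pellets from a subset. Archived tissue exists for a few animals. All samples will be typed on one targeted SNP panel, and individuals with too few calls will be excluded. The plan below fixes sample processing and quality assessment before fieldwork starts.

Faecal genotypes come from gut cells left on the pellet's exterior, so recovering those cells largely determines how many individuals remain for analysis. Shaving pellets after freezing can forfeit more than half the panel, which no later filtering restores.

We will therefore wash at collection. Each pellet will be shaken, intact, in a wide tube with 800 µL of PowerFecal Pro CD1 and then removed. Agitation is mandatory because buffer alone helps little. Washes will be kept cold, promptly frozen at −20°C, shipped frozen and put directly into extraction within one month.

Because support comes from a single species and kit, a pilot using repeated pellets from the same animals will confirm suitability and fix shaking time and force.

Our primary quality measure will be missingness, defined as uncalled loci divided by panel loci. Total yield includes non-host DNA and will not determine acceptance. We will report mean missingness, the worst samples and the fraction meeting a preset threshold. Agreement with replicates and tissue will be checked before differentiation is estimated.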